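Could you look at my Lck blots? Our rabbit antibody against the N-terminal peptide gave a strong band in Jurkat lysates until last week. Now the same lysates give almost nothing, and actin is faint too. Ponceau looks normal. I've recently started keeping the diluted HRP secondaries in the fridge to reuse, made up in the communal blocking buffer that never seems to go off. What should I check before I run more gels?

My best bet is sodium azide in the communal blocking buffer. It would explain why the buffer never goes off, and it inhibits HRP. With normal Ponceau staining and both Lck and actin fading, the problem is almost certainly in detection. Ask whoever makes the buffer, but discard the stored secondaries either way, since diluted conjugates also lose activity with storage and reuse. The next suspects are tired ECL reagent and a failing secondary stock.

You can separate these without running a gel:

1. Test the ECL. In the darkroom, add 1 µl of secondary stock to about 1 ml of freshly mixed substrate. It should glow blue. If it doesn't, repeat with borrowed ECL to see whether the substrate or conjugate has failed.

2. Compare the secondaries. Add 10 µl of the stored dilution to 100 µl of ECL and image it beside matching fresh dilutions in plain TBST and in communal buffer, each left for an hour first. If only the TBST sample is bright, the buffer is responsible. If both fresh samples are bright, blame storage and reuse.

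3. Rescue a faint blot. Wash it three times for 10 minutes in TBST, then incubate for an hour in fresh secondary at your usual dilution, typically 1:5,000 to 1:10,000, in freshly made 5% milk in TBST. Wash and develop as usual. You don't need to strip it, and returning bands confirm that your lysates and primaries are fine.

If the blot stays faint, reprobe with fresh primary and a borrowed secondary, and check the imager settings. I would only suspect the Lck antibody or degraded lysates if actin recovers and Lck doesn't.

From now on, dilute HRP secondaries on the day in azide-free buffer. You can still keep and reuse primaries in 0.02% azide, which is where the real savings are, provided you wash well before adding the secondary.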